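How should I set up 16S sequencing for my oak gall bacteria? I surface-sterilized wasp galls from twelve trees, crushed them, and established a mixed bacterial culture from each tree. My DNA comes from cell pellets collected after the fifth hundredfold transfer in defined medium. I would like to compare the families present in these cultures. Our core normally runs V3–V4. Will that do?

Yes, use the core's normal protocol. The deciding fact is that your DNA comes from repeatedly transferred cultures.

Gall sequencing becomes difficult when DNA is extracted directly from the tissue. Chloroplast and mitochondrial rRNA genes then outnumber bacterial ones and can take nearly all the reads. That calls for a pilot with chloroplast-discriminating primers and size selection, followed by host-matched blocking oligos if needed. Success varies between labs, so anyone using tissue has to check their own. Your five transfers, however, diluted the starting oak material about ten billionfold while the bacteria kept growing. There is effectively nothing to block.

You can proceed as follows.

1. Quantify the DNA and amplify it with the core's V3–V4 primers and a high-fidelity polymerase. Keep template amounts similar and cycle numbers modest. Carry an extraction blank along to reveal reagent contaminants.

2. Check the product size, clean with beads, add indexes, and pool the libraries evenly for sequencing.

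3. Quality-filter and classify the reads. During this routine step, confirm that the bacterial fraction, f, is close to one, and inspect the blank.

4. Plot rarefaction curves and find the depth, D, where they level off. Each sample needs at least D/f quality-filtered reads, which here is essentially D. Top up any library that falls short.

5. Tabulate the families and compare the cultures at equal depth, for example with weighted UniFrac. If the trees belong to replicated groups, test those groups with PERMANOVA.

Use the same region and preparation for all twelve, because changing primers can create large apparent differences between communities. When you write this up, describe the results as the bacteria that grew in your medium, since their proportions will have shifted from those inside the galls.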